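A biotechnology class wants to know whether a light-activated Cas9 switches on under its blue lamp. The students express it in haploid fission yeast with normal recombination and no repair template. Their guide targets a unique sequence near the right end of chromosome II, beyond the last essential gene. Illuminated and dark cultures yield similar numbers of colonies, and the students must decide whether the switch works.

Do equal counts show that the switch failed?

They do not. Nearly every cut cell could survive at this position.

How could cells heal without a template?

They lose the dispensable tip and degrade roughly 20 kb inward to a repeat, which recombines with a copy at another end. The target disappears, preventing recutting.

What should the students measure instead?

They should target a validated lethal internal site, such as lys1, and divide illuminated by dark colony counts, normalized to a no-target control. Lower values indicate more cutting.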